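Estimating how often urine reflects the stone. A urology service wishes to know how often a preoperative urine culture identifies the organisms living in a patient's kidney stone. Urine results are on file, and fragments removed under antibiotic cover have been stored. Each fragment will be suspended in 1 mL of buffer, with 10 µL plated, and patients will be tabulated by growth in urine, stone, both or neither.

The usual preparation, a brief hand grind, distorts this table by leaving organisms trapped in coarse particles. Since one colony represents 100 CFU/mL, a modest loss moves a lightly colonized stone from "both" to "urine only," or from "stone only" to "neither." Before tabulating, reduce each fragment to slurry with metal beads in a bead beater, using one 15-second cycle at about 8,000 rpm, and identify all growth. Improved release appears to outweigh any killing. Brief grinding may miss about one positive in four, a tentative figure best checked locally on paired fragments of equal mass.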